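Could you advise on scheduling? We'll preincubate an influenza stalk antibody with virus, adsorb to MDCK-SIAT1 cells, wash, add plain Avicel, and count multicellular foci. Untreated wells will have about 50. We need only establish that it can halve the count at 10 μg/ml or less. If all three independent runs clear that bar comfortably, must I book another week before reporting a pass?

Sparse counts would be the usual concern, but 50 foci per well over three runs is enough to see a clear reduction.

Your inhibitor does leave before the measured process finishes, which hides any effect on later stages. With a stalk antibody, much of the potency can come from its presence in the overlay, probably through blocked spread, and washing it away can inflate the EC50 about tenfold.

That may well happen in your plates. To mislead you, though, it would have to push the answer across your limit, and it pushes only towards failure. An antibody that clears the bar despite early removal has met your requirement. If the runs pass as you describe, report the pass with the timing and focus definition, and leave the extra week unbooked.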